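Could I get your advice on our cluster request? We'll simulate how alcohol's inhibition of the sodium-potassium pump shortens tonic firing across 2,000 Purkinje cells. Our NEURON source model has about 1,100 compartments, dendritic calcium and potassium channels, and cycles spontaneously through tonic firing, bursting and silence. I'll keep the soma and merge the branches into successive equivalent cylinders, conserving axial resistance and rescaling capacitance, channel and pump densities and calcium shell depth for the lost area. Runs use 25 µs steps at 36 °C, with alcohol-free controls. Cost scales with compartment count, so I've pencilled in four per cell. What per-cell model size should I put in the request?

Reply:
The size you need depends on what must survive the reduction for tonic duration to remain meaningful. Your 25 µs step is conventional for these spikes, and 36 °C is fine provided it matches the source model's kinetics. Lost membrane area would distort both electrical load and calcium accumulation, but your rescaling of capacitance, densities and shell depth addresses that. Neither issue should set the request.

Spatial resolution is harder to dismiss. In this kind of model, tonic firing gives way to bursting when the dendrites begin generating calcium spikes, which depends on their being partly independent of the soma. Four compartments leave only three dendritic voltages. Conserving axial resistance helps preserve passive behavior, but each long cylinder now crosses threshold all at once, and channels responding to an averaged voltage do not carry the same current as channels spread along a gradient. Dendritic spikes could arrive early, late or never, and their onset is your endpoint.

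Your alcohol-free controls would expose a complete loss of cycling, though only after you had sized the allocation. They could also miss a subtler failure. With the pump inhibited, an overly coupled cell might stop tonic firing through premature dendritic excitation or somatic depolarization block. You would record the shortening you expected, with a magnitude or mechanism created by the reduction. Repeating it across 2,000 cells would preserve that bias.

I would request about 40 compartments per cell. That makes 80,000 in total, ten times your pencilled figure but roughly 27 times cheaper than the full model. Forty is a budgeting judgment: I am fairly confident it leaves room for a workable reduction, whereas four is a gamble. Before production, compare single cells at 4, 10, 20 and 40 compartments against the source over several cycles, with and without pump inhibition, and use the smallest that reproduces both the length of tonic firing and the way it ends.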